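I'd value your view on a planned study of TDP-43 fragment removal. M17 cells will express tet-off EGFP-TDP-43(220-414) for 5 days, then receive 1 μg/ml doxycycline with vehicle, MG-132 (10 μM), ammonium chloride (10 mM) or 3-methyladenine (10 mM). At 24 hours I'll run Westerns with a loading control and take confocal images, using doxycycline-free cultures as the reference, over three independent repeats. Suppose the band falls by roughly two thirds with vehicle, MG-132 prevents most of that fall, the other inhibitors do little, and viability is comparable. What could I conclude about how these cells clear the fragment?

The first alternative I'd weigh is dilution. Once doxycycline stops new expression, growth lowers the fragment relative to the loading control, and MG-132 can arrest growth without killing cells. Dilution alone would need a doubling time of about 15 hours to produce a two-thirds fall, and faster still given that residual mRNA keeps being translated for a while. That is implausibly quick for M17 cultures five days into expression. Slower growth could contribute appreciably, so cell counts or total protein per well at 0 and 24 hours would help you separate the two. However, 10 mM 3-methyladenine also tends to slow growth, and its small effect argues against arrest explaining the rescue.

I'd also consider whether the fragment merely moves into aggregates that escape extraction. Most of the lost band would have to end up there, which should show as persistent bright inclusions in your confocal images. Proteasome inhibition also generally promotes aggregation, which would tend to hide a rescue. With whole-cell SDS or urea lysates and fading fluorescence, this is an unlikely explanation.

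Finally, the inhibitors are imperfect. MG-132 also inhibits calpains and some cathepsins, but a mainly lysosomal route should have responded to ammonium chloride, and calpains usually make limited cuts that would leave smaller products. The negative results carry more weight if LC3-II or p62 confirms that the treatments worked, particularly as prolonged 3-methyladenine is an unreliable autophagy blocker.

You could reasonably conclude that these cells clear the fragment after expression stops, mainly by a proteasome-dependent route, with little detectable autophagic or lysosomal contribution over these 24 hours. That applies to the bulk EGFP-tagged pool. It doesn't show that proteasomes attack intact inclusions or exclude slower autophagy of a minor aggregated fraction, and the two-thirds fall needs correcting for growth before you quote a half-life.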